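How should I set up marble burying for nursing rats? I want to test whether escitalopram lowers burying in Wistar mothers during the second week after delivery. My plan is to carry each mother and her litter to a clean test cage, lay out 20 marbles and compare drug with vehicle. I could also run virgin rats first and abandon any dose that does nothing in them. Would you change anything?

Check what the litter does to your baseline before you dose anything. In C57BL/6J mice, a mother with her pups buries only about one marble in 20, even in a fresh cage, and buries more once they are removed. Should your rats behave similarly, an effective drug would look inactive, as the controls would already be near zero.

Compare five to eight untreated mothers with their litters against a similar number alone. If those with pups bury zero to two marbles and those alone clearly more, remove the litters for the drug experiment. Keep the pups warm in another room, match separation time between drug and vehicle groups, and call the outcome burying during pup separation.

I would also skip the virgin screen. Repeated low-dose citalopram cuts burying in separated C57BL/6J dams without detectably changing it in nulliparous females. That might reflect greater drug sensitivity during lactation, but you needn't settle the explanation to see that such a screen can reject a useful dose. Find your escitalopram dose in the nursing rats themselves.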